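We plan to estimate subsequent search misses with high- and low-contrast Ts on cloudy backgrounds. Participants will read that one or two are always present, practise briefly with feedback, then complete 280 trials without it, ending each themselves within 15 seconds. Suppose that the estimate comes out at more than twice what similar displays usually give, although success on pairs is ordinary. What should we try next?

The estimate is a comparison between two quantities, and one of them is unremarkable. That directs attention to the other, since a reference that responds to the procedure can manufacture a large result. Urine analysts meet this when they correct for dilution. Drinking lowers the overall concentration by which they divide, and a constant background signal turns into an apparent surge.

Here the reference is the product of the two lone-target hit rates, from which success on pairs is subtracted. People who know that a target exists refuse to quit until they have one, after which nothing obliges them to continue. Lone faint targets are therefore found more often, and we would wrongly report unusually poor detection of second targets. Brief practice and a few hundred trials do not cure this.

The next step is to withdraw the promise that inflates the baseline. Give fresh participants the same displays, plus some empty ones, and tell them to expect zero, one or two Ts. Allow them to finish without clicking. Compare total search times on lone-target misses and hits, counting timeouts at the limit. Misses should now take about as long as hits, and the estimate should shrink through lower single-target accuracy, with pairs little changed.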